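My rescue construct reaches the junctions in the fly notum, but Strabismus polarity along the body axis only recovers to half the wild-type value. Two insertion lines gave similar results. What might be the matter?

My best bet is expression level. Excess Strabismus still reaches junctions but spills onto the wrong sides, and two insertions sharing a promoter could both overexpress. Compare junctional staining with wild type, then try one copy versus two. If fewer is better, use the native promoter. If more is better, you were underexpressing.

Before making crosses, separate each cell's polarity magnitude from its angle in your existing images. Strong but scattered polarity also lowers an axial score, and points to a coordination problem, so check for patchy or late expression. Keep pupal age and notum region matched.

If dose makes no difference, suspect any tag, especially at the C terminus, where it can mask the PDZ-binding motif. Compare an untagged version, and fall back on an endogenous knock-in.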